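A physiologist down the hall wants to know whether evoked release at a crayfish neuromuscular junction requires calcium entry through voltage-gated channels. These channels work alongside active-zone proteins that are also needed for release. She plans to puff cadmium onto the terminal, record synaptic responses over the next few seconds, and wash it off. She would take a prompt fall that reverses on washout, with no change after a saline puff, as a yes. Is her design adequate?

Yes. Partner depletion becomes a concern when a sustained knockdown is used to assign a function to one member of a complex, as with Rbp RNAi, which also lowers unc-13 mRNA and Unc-13A in fly larval motor neurons. Here nothing is knocked down, and the response is read within seconds. Altered transcription is far too slow to explain a fall that quick, and recovery on washout would further support direct block. She needs no panel of partner transcripts and should run the experiment as designed, with her saline control.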